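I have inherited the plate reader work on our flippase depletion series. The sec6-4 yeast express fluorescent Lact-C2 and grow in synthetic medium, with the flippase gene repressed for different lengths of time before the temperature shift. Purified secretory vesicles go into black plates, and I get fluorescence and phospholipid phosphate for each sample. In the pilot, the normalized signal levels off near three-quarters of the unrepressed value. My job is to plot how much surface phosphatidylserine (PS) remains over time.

Above all, I need PS-free vesicles in every run, so that I can subtract their signal. I will prepare them from sec6-4 cho1Δ cells carrying the same probe, grown in the same medium, with 1 mM ethanolamine in all cultures. Buffer wells cannot do this job, because the background travels with the vesicles whichever instrument reads them.

Using fluorescence per phospholipid, I will plot (time point − PS-free) / (unrepressed − PS-free).

That could change what the plateau means. Synthetic medium can give a background near two-thirds of the control signal, in which case my apparent three-quarters would be only a quarter of normal exposure. That background figure is poorly established and depends on medium, so only my own value goes into the calculation.

I will correct each independent preparation separately, show the widened uncertainty, and test each time point against both controls. Points matching cho1Δ have no detectable exposed PS, while overlapping controls make the run uninformative. My legend should say that I am assuming a shared background and a linear response.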